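How strongly a specimen responds depends on whether the reagent can get inside. Antibodies stain the interior of nematode larvae only after the cuticle is partly digested. For unknown reasons, strains need very different digestion times, so a borrowed timing can leave a strain falsely blank.

Similarly, a volatile jasmonate restores fertility to hormone-deficient Arabidopsis, while a sprayed polar form, though active, may fail, possibly because it cannot enter closed buds. In neither case does success with one preparation establish delivery in another.

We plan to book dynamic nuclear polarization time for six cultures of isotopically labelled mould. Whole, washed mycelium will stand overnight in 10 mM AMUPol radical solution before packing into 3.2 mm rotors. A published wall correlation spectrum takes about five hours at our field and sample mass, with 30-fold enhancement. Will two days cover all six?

This timetable borrows a response without establishing that the agent will arrive. Like the antibody or hormone, the radical faces a probable barrier, here the compact wall itself. Soaked mycelium can give no enhancement, however long it stands. Because averaging time varies with the inverse square of sensitivity, five hours could become six months.

The 30-fold figure requires grinding in the radical solution, and comes from just one species. Grind 5 mg of mycelium in 50 µL for 10–15 minutes, then measure the microwave on/off ratio on the wall peaks at 99–105 ppm. Do this for every culture, regrinding any in which only the solvent is well enhanced. Then book about five hours multiplied by (30/ratio)² for each, plus time for changing samples.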